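When several molecules depend on one scarce partner, a gain for one is a loss for the rest. Take an oxygenase, an enzyme that needs helper proteins to work. Add a little to a cell extract containing those helpers and you see activity. Add more and the rate can fall, probably because the surplus spreads the helpers among incomplete assemblies.

Or take protein synthesis in a tube, where transfer RNAs compete to read each codon. A laboratory-made transfer RNA may be able to read its codon, yet lose it when natural ones are present, probably because their chemical modifications give them an edge. In each case a capable molecule fails because of its company.

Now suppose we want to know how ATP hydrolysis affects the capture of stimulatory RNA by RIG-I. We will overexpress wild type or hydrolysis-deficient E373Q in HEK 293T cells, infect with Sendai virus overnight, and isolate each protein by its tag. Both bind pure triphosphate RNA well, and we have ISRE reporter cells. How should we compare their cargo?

Notice that our evidence of good binding comes from a ligand with no rivals. It cannot tell us who wins in a mixture. RIG-I is the contested resource, like the helpers or the codon, and viral RNA is the claimant at risk. Unable to release host duplexes, the mutant probably stays stuck on ribosomes. An assay designed for a modest drop would leave us calculating ratios from noise.

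For this protein, the loss is nearly complete. E373Q yields about three times the RNA, but that RNA essentially fails to stimulate. We cannot leave the competitor out as we might in a tube, so we must measure its effect. Transfect 250 ng per well of a 24-well plate, subtract an irrelevant-protein background, and convert signals to relative activity with a wild-type dilution series. Multiply by the mutant-to-wild-type RNA yield per protein. Dilution alone would give one, and we should find much less. If the mutant is at background, report an upper bound.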